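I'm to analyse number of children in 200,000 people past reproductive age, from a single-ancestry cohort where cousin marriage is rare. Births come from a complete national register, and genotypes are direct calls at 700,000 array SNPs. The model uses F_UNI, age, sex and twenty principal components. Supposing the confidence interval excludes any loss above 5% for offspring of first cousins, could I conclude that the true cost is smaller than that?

Misreported family size would be most people's objection, but the register removes it.

My concern is that an upper bound on a stand-in's effect is being read as a bound on the real thing. If the stand-in also fluctuates for unrelated reasons, its coefficient is pulled towards zero, and the interval goes with it. A narrow interval can then exclude the truth.

Here F_UNI stands in for homozygosity at damaging recessive sites, most of which appear to be rare. It also moves with lucky matches at common SNPs, and with so little real inbreeding those could account for half its variance. An apparent ceiling of 5% would then be compatible with a loss near 10%, and I'd be offering false reassurance.

The bound should come from F_ROH, because long homozygous stretches are inherited from a shared ancestor, rare variants included. I'll keep unpruned autosomal calls with minor allele frequency of at least 5%, exclude SNPs and people with over 3% missing, sum runs longer than 1.5 Mb, and divide by 3,000 Mb. After refitting, I'll multiply the slope and both confidence limits by 0.0625.

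Published results conflict, so I need to see whether this applies to us. I'll compare the ratio of the F_UNI slope to the F_ROH slope with var(F_ROH)/var(F_UNI), which it should roughly match. I'll claim a cost below 5% only if the F_ROH interval supports it too.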